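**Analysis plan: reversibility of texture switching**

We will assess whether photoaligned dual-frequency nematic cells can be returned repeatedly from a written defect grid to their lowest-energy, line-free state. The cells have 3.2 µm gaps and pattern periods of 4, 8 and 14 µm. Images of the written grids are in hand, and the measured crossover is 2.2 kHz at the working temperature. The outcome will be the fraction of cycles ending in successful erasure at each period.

Erasure will be scored only after zero-field relaxation, including inspection without polarizers. Any periodic remnant will count as failure.

Because grids can partly recover after low-frequency drive alone, every reset will begin with an 8 Vrms sweep from 6 kHz to 1 kHz, letting director fluctuations near crossover destabilize the defects. We will maintain 1 kHz until alignment is mostly vertical and lines are absent, then remove the voltage. As no optimal rate is established, we will start with thirty seconds, lengthen this if lines persist, and fix it before scoring.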